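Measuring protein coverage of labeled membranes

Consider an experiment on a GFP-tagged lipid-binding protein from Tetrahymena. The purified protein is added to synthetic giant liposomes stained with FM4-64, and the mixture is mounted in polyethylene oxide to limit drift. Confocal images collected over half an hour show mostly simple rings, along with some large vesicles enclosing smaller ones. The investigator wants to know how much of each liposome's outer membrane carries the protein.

Living Tetrahymena held in this medium can gradually form apparent multivesicular phagosomes that collect FM4-64, so affected cells are excluded from endosomal overlap measurements. Synthetic liposomes cannot mount a cellular response, and nested vesicles are an ordinary product of their preparation. The standard analysis therefore applies. Outline the outer membrane of each intact liposome, subtract background, and threshold the two channels independently. Within that outline, divide the dye intensity in pixels passing both thresholds by the intensity in all dye-positive pixels. Report the distribution across liposomes, alongside a control containing GFP alone.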